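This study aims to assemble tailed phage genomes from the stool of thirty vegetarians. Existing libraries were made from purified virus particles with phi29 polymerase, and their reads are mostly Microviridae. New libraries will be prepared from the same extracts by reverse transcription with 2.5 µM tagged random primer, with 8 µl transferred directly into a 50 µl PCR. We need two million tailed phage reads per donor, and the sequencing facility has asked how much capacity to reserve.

The budget will assume that Microviridae remain dominant. The new workflow, sequence-independent single-primer amplification (SISPA), recovers single-stranded DNA from enriched stool without separate second-strand synthesis. Assuming that dropping phi29 frees most reads for tailed phages could leave us severalfold short.

1. We will trace primer carryover. The upper limit is 2.5 µM × 8 µl / 50 µl = 0.4 µM, a normal working concentration. Reverse transcriptase can copy single-stranded DNA, and leftover primer plausibly supplies the second tag. Adding a cleanup would require a fresh forecast.

2. We will map existing reads to our assemblies combined with a gut virus catalog, then summarize by family and genome type. Each donor's forecast will use a Microviridae share similar to or somewhat above their phi29 value.

3. We will calculate depth as the target read count divided by the expected tailed phage fraction of all reads. A fraction of 5% would require 40 million reads. Wrongly assuming 50% would buy four million and deliver a tenth of the target.

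4. We will pilot several donors before ordering, comparing each with their own earlier library. Evidence for the forecast is limited and other laboratories' results are mixed, so the pilot fractions will set the final depth.

5. We will compare contig length, genome completeness and ribosomal contamination in that pilot. SISPA may give more viral reads, but phi29 may assemble better, in which case we will keep it.

6. We will add known amounts of single- and double-stranded DNA to pilot aliquots and measure their recovery. Matching profiles from the two workflows would not establish that tailed phages are scarce, because both may favor single strands. If that bias makes the required depth unaffordable, we will evaluate libraries without preamplification.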